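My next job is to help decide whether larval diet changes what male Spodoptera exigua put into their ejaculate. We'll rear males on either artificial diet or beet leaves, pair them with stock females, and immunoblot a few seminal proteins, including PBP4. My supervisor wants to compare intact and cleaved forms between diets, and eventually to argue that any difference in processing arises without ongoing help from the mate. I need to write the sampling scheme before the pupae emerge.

Normally I'd dissect females after mating, but those spermatophores form amid her secretions, which blurs who did the processing. Instead I'll take each female away gently at five minutes of copulation. The S. exigua male, left alive, finishes his spermatophore outside her, and I'll collect it then. PBP4 still gets cut in that material, likely by his own protease, so fragments there show processing that didn't need her to stay. Each diet group gets its own virgin male accessory gland lane as the pre-transfer reference.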